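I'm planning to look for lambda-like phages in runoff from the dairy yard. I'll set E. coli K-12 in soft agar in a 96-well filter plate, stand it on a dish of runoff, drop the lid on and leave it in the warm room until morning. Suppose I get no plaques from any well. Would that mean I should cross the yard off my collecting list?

I couldn't cross it off on that result, because my lid could produce the same blank. Lambda on E. coli, left overnight at 37 °C, comes out of soft-agar wells under adhesive PCR film but doesn't come out under a loose lid. My setup is uncomfortably close to that. Adding replicates wouldn't settle anything, as they would all share the cover. Broth does yield lambda under a lid, although film gives higher titres there too.

Wild phages may respond differently, so I'd like a check in my own warm room. I can seal half a plate, leave half lidded and rest it on a known phage for my strain at 10^6 PFU/mL. Each side needs host wells and host-free wells, extracted, filtered and titred individually. Phage can reach the reservoir's concentration just by diffusing in, so I'm looking for host wells that beat the host-free ones.

I'll get film and seal the runoff plate from the start. I'll also refrigerate spare runoff, and anything that comes up blank under a lid will be rerun sealed.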